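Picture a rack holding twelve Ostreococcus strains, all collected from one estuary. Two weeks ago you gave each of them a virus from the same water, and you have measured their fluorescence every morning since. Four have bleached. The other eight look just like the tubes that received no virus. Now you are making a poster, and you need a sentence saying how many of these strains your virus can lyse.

You can write "four in liquid", but you have more work to do. Grow those eight survivors in soft agarose and the very same virus may punch holes in the lawn. Now and then a strain does the opposite and lyses only in the tube. Host range depends on how you ask. So split all twelve starters between tubes and 0.15% agarose, keeping lysate, light and temperature alike. Read your spots at seven days and follow your tubes for about fifteen. Then put both answers on the poster, each labelled with its format.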